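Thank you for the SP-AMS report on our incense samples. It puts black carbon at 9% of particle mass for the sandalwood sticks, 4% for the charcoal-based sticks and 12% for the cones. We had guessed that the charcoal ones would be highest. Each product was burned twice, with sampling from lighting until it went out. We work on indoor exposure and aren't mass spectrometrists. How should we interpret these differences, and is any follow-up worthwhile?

Treat the ranking as provisional, because 9% and 12% are large for smoldering incense, whose smoke is mostly organic. Our instrument can overstate black carbon in smoldering plant smoke, probably because its laser chars organic material, though this needs checking for incense. The brief lighting flame may also have contributed real soot.

A low value for the charcoal sticks is reasonable. Soot forms mainly in flames, whereas charcoal glows and turns mostly into gases, so it need not release much black carbon.

The percentages describe composition, so a product with a lower percentage can still emit more black carbon if it makes more smoke. With two burns each, I would treat 9% and 12% as similar.

I would follow up in this order:

1. Ask us which carbon signals were counted. Charring appears to add clusters of five or more carbon atoms, so if those were included, have us recalculate using only one to four (C1+ to C4+). A large drop would suggest inflated values.
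2. Ask us to split the existing records into lighting, steady burning and burnout. If the differences vanish without the first minutes, they mainly reflect ignition. Neither step needs new burns.
3. If you need a firm ranking, burn each product about five times with a fixed flame duration, such as ten seconds. Collect weighed PM2.5 filters at known airflows to obtain emissions per stick and per hour. Add quartz filters for elemental and organic carbon analysis to check our percentages independently.

For indoor exposure, those emission rates are the most useful result. Measure carbon monoxide too, because charcoal products can release plenty with little visible smoke.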